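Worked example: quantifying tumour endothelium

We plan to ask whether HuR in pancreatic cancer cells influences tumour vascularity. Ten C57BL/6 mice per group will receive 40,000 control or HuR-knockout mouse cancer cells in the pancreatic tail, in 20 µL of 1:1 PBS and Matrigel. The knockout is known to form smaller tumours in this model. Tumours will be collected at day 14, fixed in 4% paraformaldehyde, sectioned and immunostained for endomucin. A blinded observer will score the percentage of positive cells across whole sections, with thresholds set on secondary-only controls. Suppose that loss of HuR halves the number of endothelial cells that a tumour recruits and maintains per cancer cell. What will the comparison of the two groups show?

The obvious expectation is a lower percentage of endomucin-positive cells in knockout tumours. Could their smaller size distort this? It would reduce total vessel counts, but a percentage already allows for the amount of tissue. Size can also alter necrosis and the share of vascular rim, and whole-section scoring avoids selectively sampling either. To erase a halving of endothelial cells per cancer cell, cancer cells would have to make up about twice as large a share of the knockout sections, which smaller size gives us no reason to expect.

The straightforward expectation holds: knockout tumours should show roughly half the control percentage, for example about 2% against 4%.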